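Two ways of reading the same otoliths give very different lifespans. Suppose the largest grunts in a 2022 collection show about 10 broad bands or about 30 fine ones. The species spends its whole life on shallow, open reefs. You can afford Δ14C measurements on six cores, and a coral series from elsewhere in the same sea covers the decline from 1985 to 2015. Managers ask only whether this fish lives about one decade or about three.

A hurried report would quote each matched year as an exact birthday, which claims more precision than a borrowed curve gives. Even a tightly fitting coral series can stand higher than local otoliths, and a gap of about 5‰ makes fish appear about two years younger. When a year or two matters, you measure that gap with local material of known age.

Here the alternatives are twenty years apart. The fish hatched around either 2012 or 1992, and a two-year error cannot turn one into the other. The ordinary comparison will answer the managers.

1. Choose six of the largest fish with the highest counts, since the question concerns the oldest animals. Record both band counts before seeing any chemistry.

2. Mill each core, keeping within the first year's growth. Later material would pull the value toward a more recent date.

3. Submit the cores for Δ14C analysis. A shallow coral is a reasonable comparison, because these grunts grow up on open reefs and have no estuarine or deep nursery.

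4. Work out two dates per core, one from each count. Use capture year − count + spawning time as a fraction of the year + half the years spanned by the core.

5. Read the coral's value at both dates and see which is nearer the measurement. The two predictions will be tens of per mil apart, far more than analytical error or an offset of a few per mil.

6. Round the answer to the scale of the question, without claiming that individual ages are right to the year.

Spend all six analyses on cores and use the coral series as published. Report about three decades if the cores match the early 1990s, and about one if they match the early 2010s.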